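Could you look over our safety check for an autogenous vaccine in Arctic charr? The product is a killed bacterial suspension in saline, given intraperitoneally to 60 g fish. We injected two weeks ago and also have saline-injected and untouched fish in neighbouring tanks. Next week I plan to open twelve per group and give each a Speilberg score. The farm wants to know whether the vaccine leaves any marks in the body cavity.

Give pigment its own score. Speilberg grades mainly describe adhesions and include pigmentation only at 5–6, so a spotted fish with free organs can pass as normal. In rainbow trout, even plain bacterin can commonly leave pigment without adhesions. That evidence is limited and charr may differ, so let your controls decide.

Note any abdominal swelling before cutting. Open the belly away from the needle site, and record fluid and vaccine residue separately. Keep your Speilberg score, but also grade pigmentation and adhesions independently as 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Look hardest at the fat under the injection site.

Fix that site with its fat, plus anterior kidney, spleen, liver and heart, even when they look healthy. Request hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin, which no gross score detects.

Repeat at around ten weeks, since early reactions may fade. At each date, compare scores using Kruskal–Wallis and Dunn's tests, and report affected/examined counts. The saline group will show how much pigment injection alone causes.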